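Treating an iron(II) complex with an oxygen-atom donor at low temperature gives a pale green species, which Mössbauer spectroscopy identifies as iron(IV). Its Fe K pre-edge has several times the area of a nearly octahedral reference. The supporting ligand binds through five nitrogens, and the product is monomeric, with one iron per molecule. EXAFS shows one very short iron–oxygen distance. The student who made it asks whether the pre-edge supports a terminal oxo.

A 1s-to-3d transition is weak until asymmetric bonding mixes in 4p character. A large area thus implies a distorted site, typically with short, covalent bonds. In a diiron core, uneven oxo bridges can supply those bonds as well as a terminal oxo can, so Fe–Fe distance and Mössbauer equivalence must decide. This molecule has only one iron, which leaves no bridging alternative. The usual inference therefore holds. Subtract the edge background, integrate the normalized peak, and report its enhancement, together with the short bond, as support for a terminal oxo.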